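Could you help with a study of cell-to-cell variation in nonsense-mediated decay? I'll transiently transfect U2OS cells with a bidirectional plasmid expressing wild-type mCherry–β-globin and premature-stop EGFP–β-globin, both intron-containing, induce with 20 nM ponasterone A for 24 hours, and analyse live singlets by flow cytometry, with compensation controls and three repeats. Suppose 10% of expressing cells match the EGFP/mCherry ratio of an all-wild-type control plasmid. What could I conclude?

The detail that matters is the transient transfection. Introduced DNA and transfection reagents can trigger stress responses, including eIF2α phosphorylation, which reduces translation and inhibits NMD. Uptake varies enormously between cells, so a stressed or overloaded minority could plausibly account for much of a 10% subpopulation.

Your controls don't cancel this. The mCherry signal corrects for plasmid dose and induction, but NMD inhibition selectively raises the premature-stop transcript. The all-wild-type plasmid has no NMD target to reveal that effect, and stressed cells can still pass a viability gate.

You could conclude that about 10% of expressing cells show little apparent NMD of this reporter under these transfection conditions. Whether unperturbed U2OS cells vary that much needs another experiment.

First check whether escape rises with mCherry brightness or DNA dose, excluding dim cells whose ratios are unreliable. Then integrate the reporter at a single locus and induce after the cells recover. If a similar fraction persists, and sorted cells show a restored reporter mRNA ratio, you have good evidence of intrinsic variation.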